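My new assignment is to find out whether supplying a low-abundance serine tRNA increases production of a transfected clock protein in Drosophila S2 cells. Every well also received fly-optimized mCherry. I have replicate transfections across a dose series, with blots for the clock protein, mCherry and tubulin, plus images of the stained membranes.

I cannot assume mCherry is a bystander. In HEK293 cells, tRNA-Thr(UGU) lifts optimized GFP that barely uses its codon, so decoding rules cannot guarantee a neutral control. That may not carry over to flies, but dividing by a rising mCherry would shrink my answer.

I will check tubulin against the membrane stain. If it is stable, I will divide each protein by tubulin, express that relative to zero dose and average the transfections. I will also titrate the tRNA with mCherry alone. Only a flat response would justify normalizing to mCherry.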